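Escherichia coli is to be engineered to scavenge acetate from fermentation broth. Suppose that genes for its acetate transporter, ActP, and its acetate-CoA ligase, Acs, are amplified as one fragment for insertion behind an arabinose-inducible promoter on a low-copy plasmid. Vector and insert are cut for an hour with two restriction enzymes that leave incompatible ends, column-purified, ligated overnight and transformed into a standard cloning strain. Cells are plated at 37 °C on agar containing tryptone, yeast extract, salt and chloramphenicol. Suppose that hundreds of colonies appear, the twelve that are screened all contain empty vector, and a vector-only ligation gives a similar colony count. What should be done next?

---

Hundreds of colonies without any insert mean that the vector preparation can account for essentially the whole plate. The cells are evidently competent, and the screened colonies contain plasmid, so failed chloramphenicol selection is not the explanation.

Incompatible ends prevent closure only when both enzymes have cut and the excised piece is gone. A column retains uncut plasmid and singly cut vector, along with the excised piece if it is long enough. Uncut circles transform very efficiently, and singly cut molecules close on themselves far more readily than two separate fragments join. If just one percent of 50 ng escaped digestion, that half nanogram would give 500 colonies at a modest million transformants per microgram. A nearly complete digest could therefore produce this result.

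The insert might also have poorly cut ends, which would reduce the number of recombinants. But nothing here points specifically to that. If one colony in ten were correct, twelve picks would still miss them all more than a quarter of the time, so the ligation may be working beneath the background.

Could correct clones be forming and then dying? ActP is a membrane protein, excess Acs can drain ATP and coenzyme A, and these plates contain no glucose to reinforce repression. However, they contain no added arabinose either, the promoter is fairly tight, and the plasmid is low-copy. Both proteins are also native to the host. Above all, toxicity cannot explain colonies from a ligation that never contained these genes. I have no reason yet to change the strain, promoter or growth conditions.

The next step is to remake the vector, since I am fairly sure that uncut or reclosed plasmid is the main obstacle. Digest it for longer, confirming that each enzyme linearises it separately, then dephosphorylate and gel-purify the backbone. Repeat the ligation beside the vector-only control, and screen colonies once that control has fallen well below the plate with insert.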